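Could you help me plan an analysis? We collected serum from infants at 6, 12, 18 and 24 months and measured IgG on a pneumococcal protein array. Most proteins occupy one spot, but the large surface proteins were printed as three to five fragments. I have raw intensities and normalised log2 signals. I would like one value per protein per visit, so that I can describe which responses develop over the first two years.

Find out whether each protein's fragments move together before you combine them. The obvious score is the brightest fragment, but that fragment may already be at a plateau, or the scanner's ceiling, at six months. The maximum then stays level while the other responses grow. Checking whether the top fragment switches will miss this, because the same one keeps winning.

1. For each infant and protein, calculate the Pearson correlation across visits for every fragment pair. Average over pairs and infants, since four visits give noisy estimates.
2. Flag strongly bound proteins that correlate no better than those near background.
3. Plot their fragments against age, and inspect raw intensities for saturation.
4. If a high, flat fragment sits above changing ones, average all the log2 signals, including the bright one. Use identical fragments at every visit. Single spots keep their values.
5. Compare mean, maximum and fragment trends. If the mean still looks flat, also report the dominant region and the rest separately.

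Evidence for this masking is limited to one protein family, so let your plots decide. For parallel fragments, either score works.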